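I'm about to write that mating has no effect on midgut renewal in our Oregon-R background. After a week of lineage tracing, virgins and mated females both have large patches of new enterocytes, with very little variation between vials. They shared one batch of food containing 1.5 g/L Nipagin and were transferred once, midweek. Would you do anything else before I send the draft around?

Yes, inspect the virgins' food for slime. Extensive renewal within a week suggests stress, and microbial film in larva-free vials can lift controls enough to mask mating, consistently across vials. If you find film, repeat with both groups on 3 g/L Nipagin, solvent matched, transferring every day or two, alongside your original conditions. The dose rests on experience alone, so confirm clean food and normal survival and laying. If virgin renewal drops and a difference appears, your null probably came from husbandry. Hold the claim until your baseline is clean and low.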